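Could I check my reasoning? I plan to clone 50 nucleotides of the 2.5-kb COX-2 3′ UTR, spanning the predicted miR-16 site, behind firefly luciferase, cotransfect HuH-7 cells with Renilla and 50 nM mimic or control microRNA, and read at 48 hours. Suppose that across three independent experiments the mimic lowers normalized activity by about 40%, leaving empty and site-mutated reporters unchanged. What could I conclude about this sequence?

Let me think about what else could produce that drop. Renilla accounts for differences in transfection and cell number, and the control microRNA accounts for loading cells with a small RNA duplex. If miR-16 were acting on the promoter, either luciferase or the general health of the cells in a way that shifted the ratio, the empty reporter should move too, and it doesn't. The mutant is the most telling comparison, because changing the predicted pairing bases removes the response. An indirect mechanism would have to depend on those same bases, which is much less likely than miR-16 simply binding them.

I do wonder about taking just 50 nucleotides out of 2.5 kb, since you lose the native folding and most of the protein-binding sites. Could that change the conclusion? It would matter if you were claiming that the complete UTR, or endogenous COX-2, falls by 40%, because the surroundings can make a site more or less accessible. But you are asking whether this sequence can respond to miR-16. Fifty nucleotides comfortably accommodates a microRNA of about 22 nucleotides bound to Argonaute, and your wild-type and mutant sites sit in the same surroundings, so the missing UTR can't explain the difference between them. Moving the fragment onto an unrelated transcript is exactly how you test whether it is sufficient.

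As for size, 40% is a believable effect for a single site with added mimic, and you would have seen it across three independent experiments.

So your reasoning holds. You could conclude that this COX-2 sequence contains a functional miR-16 response element, sufficient to confer about 40% repression on a reporter in HuH-7 cells given 50 nM mimic, and that the repression requires the predicted site, as expected for direct targeting.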